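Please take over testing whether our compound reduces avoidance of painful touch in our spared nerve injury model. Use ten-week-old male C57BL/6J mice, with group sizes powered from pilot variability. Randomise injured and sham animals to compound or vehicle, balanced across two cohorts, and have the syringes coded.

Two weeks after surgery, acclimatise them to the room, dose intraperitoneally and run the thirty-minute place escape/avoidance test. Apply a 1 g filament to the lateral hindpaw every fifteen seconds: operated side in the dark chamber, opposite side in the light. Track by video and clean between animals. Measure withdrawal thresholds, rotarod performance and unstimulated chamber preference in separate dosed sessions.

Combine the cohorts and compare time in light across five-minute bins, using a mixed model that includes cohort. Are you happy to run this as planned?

What we finally record is time in the light, so let's see how a touch on the paw becomes that choice. The filament first has to reach innervated skin. In standard spared nerve injury, the lateral hindpaw is served by the intact sural nerve, so we are stimulating the hypersensitive territory. A 1 g filament may sometimes provoke withdrawal in a healthy mouse paw, but the test depends on the contrast between sides. The injured side should be considerably more unpleasant, and shams show what stimulation does without nerve damage.

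That unpleasantness must then outweigh the mouse's preference for darkness. A compound that changes anxiety or light sensitivity could shift chamber choice without affecting the response to touch. The dosed, unstimulated preference session addresses this directly, with treated shams providing another comparison. Sedation or poor coordination could also leave a mouse sitting in the dark, apparently relieved. We have rotarod performance to expose that, and the video already records movement during the test itself.

The mouse also has to learn which chamber brings which stimulus. Impaired learning could reduce avoidance, and withdrawal thresholds would only partly help us separate that from pain relief. This would limit a claim about the emotional component of pain, but our question is whether avoidance falls. Measuring thresholds separately also keeps that extra probing from sensitising the paw just before the choice test.

Finally, avoidance usually develops over the session, so a single average could dilute a late difference. Five-minute bins preserve that pattern, and the mixed model can handle repeated observations from each mouse. Treatments are balanced across cohorts and cohort is in the model, so combining them should not manufacture an effect.

I am happy to run this as planned. I am fairly confident that the main risks of mistaking motor or preference changes for reduced avoidance are covered, with the result applying to male mice two weeks after injury.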